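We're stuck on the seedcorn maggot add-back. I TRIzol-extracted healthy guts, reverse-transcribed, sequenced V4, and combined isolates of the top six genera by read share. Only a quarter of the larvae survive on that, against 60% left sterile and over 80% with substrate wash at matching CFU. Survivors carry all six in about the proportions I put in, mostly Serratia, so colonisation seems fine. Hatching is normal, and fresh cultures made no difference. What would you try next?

I'd cut the Serratia right back and rebuild the recipe from DNA. Reads from reverse-transcribed RNA reflect ribosome content rather than cell numbers, so they can oversupply the dominant member enough to make otherwise helpful strains a harmful mix. Survival well below sterile suggests the mix is killing larvae, and some Serratia strains are insect pathogens at high doses. Recovering the input proportions only shows that your recipe persisted, and only in survivors.

The RNA skew varies between systems, so check yours by sequencing V4 from healthy gut DNA. If you kept the TRIzol interphase and organic phase, you may be able to recover that DNA. DNA has copy number and dead cell biases, so cross-check with plate counts or taxon-specific qPCR.

Run these alongside your sterile, wash and current mix controls, with several independent dishes each:

- Mix the same six in DNA-based proportions at the same total CFU.
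- Leave Serratia out, keeping the other five at their present doses. Rescue would implicate it directly.
- Add it back at a tenth, a hundredth and a thousandth of its current dose to find a tolerated level.
- Try all six at equal CFU, as a simple replacement recipe.
- Test each isolate alone, which catches a virulent strain that V4 couldn't distinguish from a harmless relative.

Score deaths daily and plate dying larvae before they decompose. If Serratia kills even at low doses, swap in another isolate from healthy larvae.

Should survival only return to 60%, you're probably missing a beneficial member, so culture from the wash, including yeasts, and use the wash meanwhile.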